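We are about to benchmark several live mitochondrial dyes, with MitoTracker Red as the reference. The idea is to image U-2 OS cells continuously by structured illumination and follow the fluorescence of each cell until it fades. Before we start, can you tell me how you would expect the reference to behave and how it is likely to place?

A quick ranking by fluorescence per cell could place MitoTracker Red too high. At 0.5 μM, expect it to appear in the endoplasmic reticulum (ER) within tens of frames, with the ER signal growing steadily relative to mitochondria. The cells will brighten briefly and then dim. Since their totals include the ER, the reference can seem to outlast a dye that does about as well within mitochondria.

Build your benchmark around two curves per cell, one for the whole cell and one for the mean inside mitochondria at each time point. An automatic threshold on every image is the first thing to try, provided you confirm that it captures weak mitochondria and leaves out bright ER. From the curves, tabulate when a fifth of the signal is gone and how much survives to the end.

Add one column for off-target labeling, located by line profiles against an ER marker. Add another for swelling, counted as frames until width at half maximum has grown by a quarter. When the two curves separate, order the dyes by what remains in their mitochondria.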